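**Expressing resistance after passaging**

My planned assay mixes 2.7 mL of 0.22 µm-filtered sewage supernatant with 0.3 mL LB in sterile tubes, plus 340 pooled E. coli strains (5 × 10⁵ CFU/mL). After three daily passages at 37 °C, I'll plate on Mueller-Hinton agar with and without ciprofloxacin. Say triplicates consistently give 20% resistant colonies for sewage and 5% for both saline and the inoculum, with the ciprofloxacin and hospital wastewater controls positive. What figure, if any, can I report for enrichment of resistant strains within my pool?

You can report a fourfold enrichment of ciprofloxacin-resistant E. coli relative to saline after three passages, from 5% to 20%, or 15 percentage points. Give the spread across your triplicates alongside it. The figure describes the resistant share of colony-forming cells, since plate counts don't tell you how many of the 340 strains increased.

Saline matches the inoculum, so passaging in dilute LB did not itself favour resistance, and the positive controls show that the assay responds to selection.

Could resistant sewage bacteria have slipped through the filter or entered during handling? Each tube starts with 1.5 million E. coli, about 75,000 of them resistant. A few stray cells would have to outgrow that resistant population by tens of thousands of times, and do so similarly in all three tubes. The very small bacteria that can pass a 0.22 µm filter generally grow slowly and are poor competitors against E. coli in LB-supplemented medium at 37 °C. Contamination is therefore not a credible explanation, and the fourfold figure stands.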